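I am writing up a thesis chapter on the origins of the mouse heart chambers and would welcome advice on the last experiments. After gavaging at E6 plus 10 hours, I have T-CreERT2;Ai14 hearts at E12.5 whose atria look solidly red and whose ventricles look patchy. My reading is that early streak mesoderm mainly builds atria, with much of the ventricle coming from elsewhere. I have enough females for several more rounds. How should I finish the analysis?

That conclusion would credit early mesoderm with late-derived tissue and mistake unrecombined ventricular cells for another lineage. Ventricular progenitors exit at mid-to-late streak stages, when T and its CreERT2 are relatively weak. Atrial progenitors follow hours later with more Cre, well inside the day or more that tamoxifen acts. An atrial advantage of around threefold is therefore expected.

Spend most of your remaining animals on later doses. Going a day earlier than T onset produces only scattered label, and there is no good evidence that earlier or smaller doses exclude late mesoderm.

Begin by restricting mating to two hours and naming that time E0. Dissect parallel litters to see which stages you are really treating, as a single age can span early to late streak.

Use some of those embryos to compare Cre abundance from streak to early-bud stages. Process them together with an antibody against the oestrogen receptor domain, hold imaging settings constant, and measure nuclear signal. An increase would support this explanation without proving causation.

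Next, bracket the labelling period at about 0.08 mg/g. Nuclear entry of Cre and PCR across the recombined allele show its start. Label from a dose given before the driver appears shows the least time it can last.

Now run the decisive series. Treat separate litters at successively later times, including E7 plus 7 hours and four hours after that. At E12.5, divide labelled by total myocardial area in each chamber, making comparisons inside each heart. Ventricles should fade first, followed by atria and outflow tract. Report that order of loss as the order of exit.

If you also want a positive ventricular marker, use Foxa2-CreERT2 at E6 plus 21 hours and confirm that formed atria are negative. Anticipate about one-tenth coverage, occasional unlabelled hearts, and labelled outflow tract, endoderm and axial mesoderm.

These timings rest on limited evidence at one dose, so adjust them against your own staging.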